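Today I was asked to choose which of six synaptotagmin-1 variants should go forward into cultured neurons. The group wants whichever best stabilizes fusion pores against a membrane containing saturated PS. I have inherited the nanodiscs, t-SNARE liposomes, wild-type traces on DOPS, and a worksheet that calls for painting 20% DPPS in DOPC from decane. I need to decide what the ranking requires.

My ranking depends on DPPS being there, yet decane hardly dissolves it. A depleted bilayer could make an ordinary variant look like a winner, and using DOPS would remove the challenge altogether.

So I will suspend the lipids in water (30 mM), mix 5 µL with 1 µL of t-SNARE liposomes, and vacuum-dry that across the aperture. Then I will rehydrate, squeeze the plug out, fill cis, and brush with lipid-free decane. Controls get identical handling. My incorporation check is only indirect: wild type should respond to calcium on DOPS but not DPPS.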